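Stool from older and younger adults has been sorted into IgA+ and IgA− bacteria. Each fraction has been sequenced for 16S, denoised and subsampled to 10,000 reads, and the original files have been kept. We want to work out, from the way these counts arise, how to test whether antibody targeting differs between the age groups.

Begin with a taxon making up 0.01% of both fractions. With p and n denoting its IgA+ and IgA− proportions plus a pseudocount, its index, −(log p − log n) / (log p + log n), should be zero.

Suppose the positive library has 120,000 raw reads and the negative has 12,000. We expect twelve reads and about one. If denoising deletes the lone read, subsampling leaves roughly one against zero. With a pseudocount of 0.0000001, the index becomes −(−4 + 7) / (−4 − 7), or about 0.27. The totals now match, yet the original imbalance survives.

Swapping the depths reverses the sign, which suggests a signed measure taken before subsampling: D = log2(IgA+ reads / IgA− reads). If the index shifts by roughly bD, a simple group comparison is biased by b times the groups' difference in mean D. Hence we fit:

index ~ age_group + D + batch + sex

This mechanism is plausible rather than proven, so test b and plot the index against D within groups. Adjustment requires overlapping D values, and because D may partly reflect true coating, report the unadjusted fit too.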